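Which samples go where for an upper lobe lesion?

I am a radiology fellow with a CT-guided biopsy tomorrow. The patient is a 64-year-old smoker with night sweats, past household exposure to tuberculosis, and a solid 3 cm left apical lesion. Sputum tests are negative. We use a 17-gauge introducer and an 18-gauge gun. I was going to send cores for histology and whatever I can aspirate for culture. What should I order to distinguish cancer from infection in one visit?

The most useful change is to save part of that aspirate for a cell block. Cores miss something like a tenth of cancers. A block alone misses more, but it picks up different ones, so the pair can cut your misses roughly in half. Make one even if the cores look excellent, since they may contain only benign neighboring tissue.

1. Ask both laboratories today for their minimum volumes. Nobody has established the best split.
2. Start with two or three cores in 10% formalin. Order organism stains, which reveal some infections that never grow.
3. Take out the gun, connect a 10 mL syringe straight to the introducer, and aspirate before you withdraw. You need no extra needle. Try even after failed coring if the patient is stable. Confirm your position against the first images, because hemorrhage can enlarge the apparent target, and blood and necrosis hide tumor cells.
4. Keep the microbiology portions sterile and out of fixative. Inoculate a mycobacterial/fungal bottle directly if your lab allows it, and reserve a portion for tuberculosis PCR. Order both, since each misses cases. Add an anaerobic bottle if you suspect bacteria.
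5. Put the rest in formalin and request a paraffin cell block. It can also supply immunohistochemistry if the cores are scant.
6. Treat malignancy in either sample as positive. Keep investigating a worrying lesion despite negative pathology or a positive culture. A few cancers are also infected, and about a third of infections may escape all these tests.

The evidence is retrospective, from one center with on-site cytologists, frequent tuberculosis and mainly solid lesions. Extra cores or culturing a fresh core remain reasonable. Whether aspiration adds to the usual pneumothorax and bleeding risks is unknown. To measure your own gain, divide cancers found only by block by all cancers eventually confirmed, counting inadequate specimens as misses.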